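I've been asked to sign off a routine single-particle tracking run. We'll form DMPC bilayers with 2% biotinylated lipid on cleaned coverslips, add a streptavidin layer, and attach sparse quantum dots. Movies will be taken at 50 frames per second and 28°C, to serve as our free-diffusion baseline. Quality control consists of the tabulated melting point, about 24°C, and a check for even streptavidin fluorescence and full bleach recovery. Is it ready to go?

The tabulated number belongs to a pure substance, and we're applying it to a composite with four degrees of headroom. Transition temperatures depend on what a material is in contact with. A shift that would be irrelevant far from melting can matter a great deal this close.

Our composite includes a protein coat. If that coat raises the end of melting, the dots will wander among solid patches. The baseline would be too slow, and real hindrance in later samples would look like free motion.

There is a specific reason to suspect this. Neutravidin binding seems to induce gel nanodomains in DMPC/DPPC some six degrees above its predicted melting range, and such surfaces pass both of our fluorescence checks. The evidence is narrow and the mechanism unexplained, so I can't assume that streptavidin on DMPC does the same, but I can't sign off yet either.

I want AFM at 28°C on 3 µm fields, before streptavidin and an hour after adding our normal amount. I also want diffusion compared with a fully fluid reference, using DMPC at 37°C. Since warming speeds diffusion anyway, I'll cool the coated bilayer in steps and look for a drop below the smooth fluid trend. If coupling produces domains or that drop appears, I'll move the baseline well into the fluid range and repeat the paired scans there.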